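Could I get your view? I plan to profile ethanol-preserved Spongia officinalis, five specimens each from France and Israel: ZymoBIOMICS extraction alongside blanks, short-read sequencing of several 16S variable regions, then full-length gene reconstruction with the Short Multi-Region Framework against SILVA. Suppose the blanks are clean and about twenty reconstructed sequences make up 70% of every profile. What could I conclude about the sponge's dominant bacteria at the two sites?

Clean blanks and agreement across ten specimens make contamination or chance unlikely, so it's tempting to call this a shared dominant community. But I'm thinking about where those full-length sequences come from. The framework finds the mixture of database sequences that best explains your short reads. It can't assemble a gene that the database lacks. Reads from an unrepresented organism are either dropped or credited to a sufficiently close relative.

Would that matter here? It would take an abundant symbiont without a close match, and that's quite plausible in Spongia, which carries dense populations of largely uncultured bacteria. SILVA includes many sponge sequences, but matching tolerates only a few differences per region, so having the right family isn't enough. If, for illustration, half your reads went unmatched, your 70% would be only about 35% of the total. Different French and Israeli relatives could also collapse onto one reference, making the sites look more alike. Replication won't expose either problem, because every specimen meets the same database.

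I'd check the matched fraction for each region and specimen, then denoise the reads without a reference and look for abundant unmatched or site-specific variants. If they appear, sequence full-length 16S from both sites, add it to the database and rerun.

For now, you could conclude that about twenty reference types dominate the portion SILVA recognises. You couldn't yet say that they are the sponge's dominant bacteria, or that both sites share the same ones.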